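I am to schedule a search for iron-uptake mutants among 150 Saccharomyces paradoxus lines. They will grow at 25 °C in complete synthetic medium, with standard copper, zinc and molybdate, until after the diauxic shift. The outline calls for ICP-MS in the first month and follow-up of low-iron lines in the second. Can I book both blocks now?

The second booking depends on a broken input producing a low level of something the cell works to keep constant. Wherever feedback operates, the level can be the last thing to move. I could spend month two on low-iron oddities while real uptake mutants stay in the freezer.

In S. cerevisiae, such mutants can look normal for iron and related metals yet accumulate molybdenum. The mechanism is unknown, the evidence is sparse, and other conditions give low iron or copper. For S. paradoxus I have only a suspicion.

I'll therefore book a pilot first, with four cultures each of the parent, the iron-limited parent, and FET3 and CTR1 deletions, using our own harvest and washes. If Mo is a usable marker, it should rise in the last three. In that case, month two takes every line with high Mo, low Fe or low Cu. High Mo will mean suspected iron deficiency, possibly through copper, with mitochondrial failure next in line. That block must allow time for chelator plates, iron and copper rescue, and growth on glycerol.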